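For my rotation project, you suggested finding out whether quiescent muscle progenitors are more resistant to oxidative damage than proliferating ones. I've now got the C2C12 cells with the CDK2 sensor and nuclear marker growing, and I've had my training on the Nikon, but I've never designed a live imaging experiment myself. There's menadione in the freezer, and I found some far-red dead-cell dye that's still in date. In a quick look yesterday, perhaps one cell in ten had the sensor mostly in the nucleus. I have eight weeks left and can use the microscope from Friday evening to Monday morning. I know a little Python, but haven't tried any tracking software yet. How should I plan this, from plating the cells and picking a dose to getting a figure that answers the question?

Follow CDK2 activity before and after adding menadione, and compare survival within the same wells. Stress can push cycling cells into quiescence, so starting labels alone could hide protection. One in ten with nuclear sensor is workable, though some will just be in early G1.

Spend the first two weeks on dose and imaging pilots. Try 2.5 to 80 µM menadione in twofold steps with your dead-cell dye, and choose a dose killing about half in 24 hours. Keep density consistent, since it affects killing.

Plate about 2,000 cells per well in a 96-well imaging plate on Thursday, as crowded C2C12 start differentiating. From Friday evening, image every 12 minutes at 10x or 20x with minimal light, autofocus, 37°C and CO2. Come in on Saturday to add drug or DMSO, then film until Monday. Vehicle cells should keep dividing normally.

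Use that first movie to learn TrackMate with StarDist in Fiji, then calculate cytoplasmic to nuclear sensor ratios in Python. Call cells quiescent if the ratio stays below about 0.6 for at least four hours before dosing. Check how many cycling cells or their daughters turn low afterward, ignoring drops just before death. If many do, analyze them as a third group. Since switching takes time, classify at a fixed point after most have switched and count only later deaths. Aim for 100 quiescent cells per run, and if they're too scarce, add serum-starved wells as supporting evidence, restoring serum at dosing.

Run three repeats in weeks three to five, leaving a spare weekend and two weeks for analysis. Your figure should show example traces, the fraction switching, survival curves by starting state and for the three groups if needed, and paired 24-hour survival for each repeat.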